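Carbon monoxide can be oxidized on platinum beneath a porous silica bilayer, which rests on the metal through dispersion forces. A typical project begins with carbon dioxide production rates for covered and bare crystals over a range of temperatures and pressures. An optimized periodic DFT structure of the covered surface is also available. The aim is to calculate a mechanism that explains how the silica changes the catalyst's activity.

The film's registry, meaning its lateral alignment with the metal, is usually unknown during reaction, yet it can change an individual barrier by roughly 0.7 eV. Ordinary relaxation lets the sheet slide to suit every intermediate, which a sheet anchored elsewhere may not do. Pinning forbids sliding that may be real. Freezing also prevents lifting and probably exaggerates repulsion. Therefore, use relaxation and lateral pinning as two limiting cases.

1. Build all states from the optimized starting structure, always relaxing the adsorbates and upper platinum layers.
2. For the pinned series, hold every film atom at its initial x and y, leaving z free.
3. For the relaxed series, release all film coordinates and record the sliding distance.
4. Run nudged elastic bands within each series and on bare platinum, at the coverage appropriate to each step. Never combine energies across series.
5. Include CO and oxygen entry and carbon dioxide escape through each silica layer. Locate the highest point of each path, since endpoints miss these barriers.
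6. Convert free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), applying site area and pressure factors where needed. Solve a separate kinetic model for each series.
7. Scale each step's forward and reverse constants together, preserving equilibrium, to find which steps affect the observed rate.
8. Check for trapping by estimating carbon dioxide coverage as its formation rate per site divided by its escape constant. Repeat at the highest pressure of interest.
9. Compare predicted rates and apparent activation energies with the measurements.

Accept conclusions common to both series and give the rest as ranges. Neither series necessarily has the higher barriers throughout, and a large disagreement over a surface step may be irrelevant if entry controls the rate. Absolute rates can be wrong by orders of magnitude, so experiment may not distinguish the treatments.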